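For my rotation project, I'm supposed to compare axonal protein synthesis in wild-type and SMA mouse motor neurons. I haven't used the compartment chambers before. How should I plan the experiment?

I'd compare puromycin incorporation by immunofluorescence, after a wild-type practice run to learn the chambers.

1. Culture E12.5 to 13.5 motor neurons from individually genotyped littermates, aiming for three litters.
2. Seed about 50,000 per laminin-coated chamber, with 450 µm grooves. Attract axons with BDNF for five to seven days, and never let the channels empty.
3. Label only the axons with 2 µM puromycin for ten minutes, keeping the soma side 50 µL fuller. Include no-puromycin and anisomycin controls (40 µM, 30-minute pretreatment).
4. Fix and stain for puromycin and tau, processing genotypes together. Check that cell bodies are unlabelled, since their products may reach axons within minutes.
5. Measure mean intensity blind in about 30 axons per embryo, since SMA axons can be shorter. Treat embryos as replicates.

If yields are low, use distal axons on sparse coverslips, though this leaves the signal's origin unresolved. For a specific protein such as β-actin, use puro-PLA.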